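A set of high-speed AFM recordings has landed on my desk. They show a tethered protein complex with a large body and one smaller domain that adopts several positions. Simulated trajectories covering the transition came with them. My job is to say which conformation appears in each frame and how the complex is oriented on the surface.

A quick answer would probably show too many conformations and exaggerated tilts. The complex jiggles while the image is assembled, so neighboring rows disagree about where its boundary lies. Whole-image comparison with motionless templates will sacrifice the small domain to fit that boundary. Fixing the tip shape and bounding the tilt would not remove the problem.

I therefore need to put the jiggling into my simulations. For thousands of snapshots labeled by state, I will produce clean images and copies in which every row has its own Gaussian departure from the initial pose. I would rather overshoot the observed roughness than undershoot it.

With at least a million examples, I can train one network to name the state and restore the clean picture. Real frames go in centered, cropped, scaled and with zero background. Once a state is chosen, I will rotate just its central structure to match the restored picture.

Simulated accuracy is likely to flatter me, and real-world evidence is scant. I will test on distorted images from unseen trajectories and check that attention rests on the mobile domain.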